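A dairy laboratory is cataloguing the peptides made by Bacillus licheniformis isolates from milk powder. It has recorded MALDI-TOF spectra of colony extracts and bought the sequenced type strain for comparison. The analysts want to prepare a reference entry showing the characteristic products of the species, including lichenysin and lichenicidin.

Build a separate entry from each strain's measured products, and run a confirmed lichenysin producer beside them. The type strain can lack detectable lichenysin while carrying its cluster and still making lichenicidin. An entry predicted from its genome would promise too much, whereas its spectrum alone could understate what dairy isolates make.

Sample LB, tryptic soy and glucose–glutamate cultures over about 8–72 hours. Analyse supernatants separately from surface extracts made with 50% acetonitrile and 0.1% trifluoroacetic acid, using cyano-hydroxycinnamic acid in positive reflector mode across m/z 800–3500. Fraction matters because some products remain on cells, while supernatants commonly show the widespread siderophore bacillibactin. Seek lichenicidins near 3021 and 3250 in surface extracts from tryptic soy agar at about 12–30 hours. Verify assignments through blanks, adducts and fragmentation.

Where lichenysin never appears, although the control works and protein fingerprinting confirms identity, enter it as not detected under the tested conditions. How often strains behave this way is unknown, so examine each isolate directly.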